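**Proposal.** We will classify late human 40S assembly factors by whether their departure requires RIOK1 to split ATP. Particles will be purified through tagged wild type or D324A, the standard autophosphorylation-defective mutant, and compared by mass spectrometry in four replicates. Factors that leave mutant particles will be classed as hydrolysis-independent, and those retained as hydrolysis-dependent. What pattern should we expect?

**Review.** This scheme assigns whatever survives a block to some other process, without measuring the block. If the targeted activity persists, that category swells. Sediment ecologists meet this when they inhibit ammonia-oxidizing bacteria with octyne and attribute the remaining nitrate production to archaea, although the bacteria can still be working.

Here the block is D324A, and one ATP split per particle might be all that a departure requires. The "independent" list could therefore be too long, while retained factors might be waiting on a later step.

Expect many particles with mature rRNA and RIOK1 still attached. On such particles D324A appears to hold ADP and a phospho-aspartate, so it probably completes the chemistry and stalls at product release. Events that it supports cannot be declared independent of catalysis, even if a conventional ATPase assay reads low.

Please rename the classes "released" and "retained with D324A", normalising to a core ribosomal protein. Then test departures from RPS26-depleted precursors, giving each RIOK1 protein buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP for an hour. Propose hydrolysis independence only where the analogue stimulates departure.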